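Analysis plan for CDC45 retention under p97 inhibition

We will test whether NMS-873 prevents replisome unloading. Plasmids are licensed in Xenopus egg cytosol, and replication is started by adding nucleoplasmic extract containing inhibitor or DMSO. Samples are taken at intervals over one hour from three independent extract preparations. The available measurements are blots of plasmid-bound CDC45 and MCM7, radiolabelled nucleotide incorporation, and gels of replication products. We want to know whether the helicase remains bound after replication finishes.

We will compare the time courses directly. Additional tracking is needed when asynchronous cells spend hours in a p97 inhibitor, because all phases can stall together behind a normal DNA profile. There, cells must be labelled with EdU before treatment and followed to see whether they advance. Our reactions are cell-free, start together and undergo one round of replication, whose progress is read from the products. No phase distribution is standing in for movement, so the standard analysis applies.

1. We will plot nucleotide incorporation against time for each reaction and compare the timing and height of the plateaus.
2. We will quantify replication intermediates and fully replicated products on the gels, identifying when replication is complete in each condition.
3. We will measure CDC45 and MCM7 bands within the linear range of detection, subtract the signal from a control without DNA, and correct for plasmid recovery. The MCM7 measurement will include its slower-migrating ubiquitylated forms.
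4. We will express each signal relative to the peak in the matching DMSO reaction and check that initial CDC45 recruitment is comparable. CDC45 will be the primary readout, since MCM7 also marks licensed helicases that never fired.
5. We will calculate the inhibitor-minus-DMSO difference in bound CDC45 at the first sample in which both reactions have completed replication, and at each later time.
6. We will treat each extract preparation as one replicate and show all three paired differences with their mean.

If CDC45 leaves completed plasmids in DMSO but persists on them with NMS-873, we will conclude that the inhibitor impairs unloading. Accumulation of ubiquitylated MCM7 would further support a block at the extraction step. If CDC45 disappears at similar rates, we will report no detectable defect at this concentration. Either conclusion will be stated for egg extract.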